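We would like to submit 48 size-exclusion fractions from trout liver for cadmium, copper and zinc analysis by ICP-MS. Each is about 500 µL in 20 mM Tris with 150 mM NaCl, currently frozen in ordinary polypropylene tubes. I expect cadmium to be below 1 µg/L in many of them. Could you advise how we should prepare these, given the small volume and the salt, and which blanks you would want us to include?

Please send them frozen on dry ice in their present tubes, since each transfer risks contamination. The best preparation is to acidify in those tubes, recovering metal from the walls, then dilute fivefold to a final 2% ultrapure nitric acid. That gives 2.5 mL with about 0.25% dissolved solids, manageable with matrix-matched standards and a rhodium internal standard. Remove anything needed for protein work first, and note the remaining volumes. Fractions that precipitate will need a small-volume nitric acid digestion.

Cadmium at 0.1 µg/L becomes 20 ng/L after dilution, which is normally measurable with clean blanks. Much below that, pooling adjacent fractions or loading more cytosol may be necessary. Zinc is the likeliest to be limited by contamination.

Please include three aliquots of running buffer, five or six fractions across a blank column run, a homogenisation blank taken through the whole procedure, and three empty tubes from the same lot. We would also like 50 mL of the same buffer batch for standards, and about 100 µL of the loaded cytosol, with its injection volume, to calculate recovery.

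Number the tubes in elution order and enclose the UV trace, marking where you expect metallothionein so that we can watch for carryover.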